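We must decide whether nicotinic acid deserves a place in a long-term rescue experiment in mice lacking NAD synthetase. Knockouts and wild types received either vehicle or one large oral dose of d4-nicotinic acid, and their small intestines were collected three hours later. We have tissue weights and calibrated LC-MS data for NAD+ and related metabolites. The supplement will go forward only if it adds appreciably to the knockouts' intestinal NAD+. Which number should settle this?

The right number follows from tracing where each NAD+ molecule gets its ring.

1. Let B be the baseline amount per tissue mass. After natural-abundance correction, all of it is M+0, and vehicle animals of the same genotype estimate it.

2. Let R be the gain that retains the dosed ring. The Preiss–Handler pathway supplies this, mainly as M+3 because redox cycling removes one deuterium. That pathway requires NAD synthetase.

3. Nicotinic acid also becomes nicotinic acid riboside (NAR), which BST1 can convert to nicotinamide riboside (NR):

   d4-NAR + endogenous nicotinamide → unlabeled NR + d4-nicotinic acid

   NR reaches NAD+ without the synthetase. Call this gain X. The dose causes it, yet it is M+0.

4. Let C be any other net change in unlabeled NAD+, such as that from slower consumption. Dosed tissue then holds B + X + C unlabeled and R labeled.

5. Quantify M+0 through M+4 in absolute amounts, and take Δ = mean(dosed) − mean(vehicle) within each genotype. This gives:

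   Δlabeled = R

   ΔM+0 = X + C

   Δtotal = R + X + C

6. Counting label recovers only R, which can be near zero in a knockout whose pool has grown substantially. Base the supplement decision on Δtotal and its confidence interval.

7. NAD+ alone cannot separate X from C, so examine NAR, NR and nicotinamide isotopologues. A positive Δtotal close to ΔM+0, with more labeled NAR and unlabeled NR, supports exchange. Without those intermediate changes, the route stays open. If nicotinamide is labeled, exchange can also contribute to R. A mainly labeled gain in wild types verifies the tracer.

Evidence for this bypass is limited to large single doses in mice, and BST1 needs plentiful NAR. Before committing to long-term feeding, measure Δtotal at the intended dietary dose.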